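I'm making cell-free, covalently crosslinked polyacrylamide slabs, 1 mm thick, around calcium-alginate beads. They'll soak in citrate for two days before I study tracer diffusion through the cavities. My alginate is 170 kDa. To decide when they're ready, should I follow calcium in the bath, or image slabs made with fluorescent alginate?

Best answer. Citrate won't dismantle the slab, because its crosslinks are covalent.

You are, however, using a small thing's escape to vouch for a large thing's, and barriers pass different things unequally. Access can mislead in tadpole tails too, where a healed wound keeps stain out of the central rod and RNA seems absent.

Calcium could leave your slab while alginate stays, so you would declare the cavities empty too soon and perhaps underestimate diffusion.

Choose imaging. In gelatin methacryloyl, alginate of this size can remain after two days in citrate, probably because the network holds long chains. Results there are mixed, so treat it as a suspicion for polyacrylamide. Prepare a second batch by stirring 20 mg/mL alginate at 80 °C for three days, aiming for about 16 kDa. Label both batches, image the slab centres before and after leaching, and proceed only with one that clears.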